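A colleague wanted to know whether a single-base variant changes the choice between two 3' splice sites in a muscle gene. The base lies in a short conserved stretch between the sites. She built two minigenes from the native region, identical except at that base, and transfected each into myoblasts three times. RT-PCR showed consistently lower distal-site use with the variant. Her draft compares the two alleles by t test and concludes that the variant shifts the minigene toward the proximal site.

Ratios like these arise because two splice sites compete for each transcript, and proteins bound nearby tip the balance. Any sequence placed between the sites can contribute, so a difference between constructs reflects what both of them carry.

That causes trouble when a supposedly neutral insert stands for zero activity. An insert cleared only of exonic motifs can harbor an intronic suppressor of the proximal site, making equally active candidates look inert. Such designs need intronic motif screening and several unrelated controls.

Here, however, the constructs are two alleles of the same native region. Nothing has been assumed neutral. Whatever regulation the reference allele carries is exactly what the variant should be measured against, and a panel of arbitrary inserts would answer a different question.

Her analysis should go ahead as drafted. She should calculate distal / (distal + proximal) for each transfection, compare the alleles, and give the difference with its confidence interval. Her conclusion is properly limited to the minigene, since the effect at the endogenous locus has not been measured.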